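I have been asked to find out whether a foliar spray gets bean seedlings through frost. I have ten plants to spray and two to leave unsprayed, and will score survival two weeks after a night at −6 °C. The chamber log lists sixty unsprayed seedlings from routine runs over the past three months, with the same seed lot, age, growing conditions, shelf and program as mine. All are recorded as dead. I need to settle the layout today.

Are two controls enough? They would not be if I were borrowing a lethal temperature from a paper, where it might rest on one plant. I would then have to expect unsprayed survivors and split the plants evenly. Here, though, the baseline comes from sixty recent deaths under my exact conditions. The one-sided 95% upper limit on unsprayed survival is 1 − 0.05^(1/60), or about 5%. Even at that rate, several survivors among ten would be unlikely. I will keep the layout, pick the two controls at random and freeze everything together.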